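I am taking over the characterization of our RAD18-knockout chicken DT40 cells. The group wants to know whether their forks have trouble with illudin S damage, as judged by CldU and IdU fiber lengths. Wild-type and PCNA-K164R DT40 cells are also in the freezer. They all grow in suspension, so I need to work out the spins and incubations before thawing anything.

I will build in a 3 h drug-free incubation before IdU, and test it against no wait. My reason comes from a human fibroblast line, where PCNA-K164R tracks are barely affected just after illudin S but significantly shortened 3 h after washout, unlike wild-type tracks. RAD18 modifies that same lysine, so going straight into IdU might make my knockout look healthy. Whether chicken cells share the lag is something I have to find out.

The pilot will use wild type and K164R, each with drug and vehicle. I will start from 25 µM CldU for half an hour and 50 ng/ml illudin S for an hour. After spinning and washing, I will split each culture and give 250 µM IdU for half an hour, either at once or 3 h later. Gaps between the colors are expected.

If drug-dependent shortening distinguishes K164R clearly and equally at both times, I can skip the wait, though I would repeat a normal-looking knockout with it. Otherwise the wait stays, and I will score RAD18 as normal only beside a K164R control that shortens.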